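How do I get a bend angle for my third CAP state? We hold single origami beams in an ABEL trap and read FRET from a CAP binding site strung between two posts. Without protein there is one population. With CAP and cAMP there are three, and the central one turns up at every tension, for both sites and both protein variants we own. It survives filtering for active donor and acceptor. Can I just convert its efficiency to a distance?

Accepted answer: Hold off until you have measured that labelled site with CAP and no beam. Intermediate FRET density can arise only when protein and origami are together, without representing a bend. It can be reproducible, pass dye filters and leave your protein-free control spotless. Its cause is unknown, so you have to test your own construct.

Run duplex and beam, each with and without CAP, at matched cAMP, buffer, concentrations and event selection. If the duplex is hard to trap, compare all four in free diffusion. Add a beam with its tension released.

Is the central population absent from the duplex, yet steady on beams even at zero tension? Then give it no angle. Take its area from normalised histograms whose outer peaks are well resolved, and lock that value in every fit containing protein. Compute the bent share as bent area divided by bent plus unbent area. Confirm that the residuals are acceptable and that modest changes to the locked value preserve your conclusions.

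If it survives removal of the beam or follows tension, keep it adjustable and investigate dye effects, fast exchange or a real intermediate.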